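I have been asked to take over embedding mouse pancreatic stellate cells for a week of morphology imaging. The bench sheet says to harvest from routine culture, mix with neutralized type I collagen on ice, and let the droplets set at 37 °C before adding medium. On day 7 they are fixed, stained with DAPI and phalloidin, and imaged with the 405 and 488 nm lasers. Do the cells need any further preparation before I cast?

Stellate cells can die during embedding when LAP and 405 nm light generate radicals around them. That is when I would preload them with N-acetylcysteine for two hours and wash it out. This collagen, however, assembles into fibrils on warming, with no photoinitiator or radical reaction. The 405 nm laser only reaches the cells after fixation. There is nothing here for that pretreatment to protect against, so I will follow the sheet as written, keeping the mixture cold until dispensing and doing my usual viability count at harvest.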